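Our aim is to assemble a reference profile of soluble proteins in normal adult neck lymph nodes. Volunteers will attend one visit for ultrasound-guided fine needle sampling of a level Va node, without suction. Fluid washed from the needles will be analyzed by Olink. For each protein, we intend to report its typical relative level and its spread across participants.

Build the reference profile from the first 1 mL flush of the second pass into each node. This fraction delivers higher signal and more similar profiles across participants than its first-pass counterpart. Preferring the earlier needle because it seems less bloody would weaken the reference, since blood carried in the needle is not sufficient to produce the second-pass signal.

Each pass will use an unused 23G needle, flushed four times with 1 mL of ice-cold PBS. The fractions will be centrifuged separately at 400 g for 5 minutes, and their supernatants held at −80°C. Only cells will be combined, as the later fluids are weaker. Every participant will also provide finger-prick blood to fill an identical needle completely, for parallel processing.

Color will be logged, because it is not yet known whether red and clear aspirates perform alike, but redness alone will not exclude a sample. We expect looser agreement for proteins of low abundance.

We will compare every protein with its paired blood value and report node levels and spread for those that exceed it.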